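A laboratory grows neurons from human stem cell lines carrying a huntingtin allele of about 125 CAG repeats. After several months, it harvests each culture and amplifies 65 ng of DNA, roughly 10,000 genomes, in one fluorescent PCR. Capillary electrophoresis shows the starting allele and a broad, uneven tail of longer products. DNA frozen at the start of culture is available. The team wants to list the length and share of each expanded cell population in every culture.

**1. Which detail would catch a specialist's eye?**

Every proposed population is a small feature in a long expanded tail that was amplified only once. Such features can change position and height in the next PCR. One possible reason is that few templates contribute. The sampling coefficient of variation is roughly 1/√(Nef), with N copies added, a fraction e amplifying and a peak share f. Here, a 10% peak would vary by about 3% if every copy amplified, but by about 30% if 1% did. Measuring DNA mass cannot distinguish these cases.

**2. How should the team build its list?**

Above all, every culture needs independent PCRs, each with its own capillary run. First, pilot about eight reactions on a few extracts, and reinject one product to measure instrument noise separately. Then run at least three to five per culture, increasing to n = (s/d)² for pilot standard deviation s and target standard error d. If s were 1.5 repeats and d were 0.5, nine would be needed.

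Use the starting DNA to define baseline length and width, remembering that stutter teeth are not populations. Normalize each trace by total area, and fit Gaussians to its envelope until they explain about 98%. Match components across reactions within a window much narrower than their spacing. List mean position, height and area with standard deviations and detection counts. Flag peaks that come and go or vanish on averaging. If few survive, present the averaged distribution and expanded fraction.

**3. What remains uncertain, and how can it be checked?**

The direct evidence is sparse and comes from mouse tissue, and the replicate counts are unvalidated. Besides examining its pilot, the team should triple the DNA input for some extracts, which should leave real peaks in place. Known mixtures of two lengths will reveal how much longer alleles are undercounted.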